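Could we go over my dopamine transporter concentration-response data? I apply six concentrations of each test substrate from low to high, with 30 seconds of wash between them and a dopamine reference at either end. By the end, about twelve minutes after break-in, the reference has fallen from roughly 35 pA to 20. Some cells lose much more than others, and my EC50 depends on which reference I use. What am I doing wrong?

Your ascending order confounds concentration with rundown, so the highest doses get the weakest cell. Shuffle the order, give a saturating dopamine reference every one or two applications, and normalize each response to the interpolated reference.

Incomplete washout may contribute, especially with lipophilic substrates. Run dopamine alone on the same schedule to check. If it fades similarly, shorten the protocol, try 2 to 4 mM MgATP in the pipette, and fall back on perforated patch. If it holds, use 2 to 5 second test applications and washes of 60 to 120 seconds. Watch leak and access resistance too.

For existing cells, interpolate between the two references, but treat those EC50s as provisional, particularly where the loss exceeds about 25%.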